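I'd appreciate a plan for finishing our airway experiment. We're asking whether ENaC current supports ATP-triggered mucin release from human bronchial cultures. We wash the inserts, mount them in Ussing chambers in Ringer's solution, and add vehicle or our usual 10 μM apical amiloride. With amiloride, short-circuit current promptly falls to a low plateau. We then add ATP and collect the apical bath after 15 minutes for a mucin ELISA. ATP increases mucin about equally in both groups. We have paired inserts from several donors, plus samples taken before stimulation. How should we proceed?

Your mucin samples come from the same Ringer's bath in which you watched amiloride suppress the current. You therefore have evidence of drug action on the secreting cells themselves, minutes before collection, and can read the result in the usual way.

I would be more cautious if you had taken that dose from the chamber and used it in culture medium. Blockers can become far less effective in medium, even quickly and without serum, and you would need to test the incubated solution electrically before trusting a null. Your experiment involves no such transfer. Stay with 10 μM and finish as follows.

1. Review the resistance of each insert against your normal acceptance limit. Damaged tissue can give unreliable currents and spill mucin.
2. Tabulate the current just before amiloride and at the plateau. The difference is your amiloride-sensitive current. Take both readings before ATP, which activates other conductances.
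3. Confirm that the ELISA readings lie within the standard curve, then multiply concentration by bath volume to get the amount of mucin.
4. Subtract the amount present before ATP, allowing for any fluid removed in sampling, and divide by insert area. This gives release during the stimulation period.
5. Average replicate inserts and calculate the amiloride-to-vehicle ratio for each donor. Treat the donor as the unit of replication.
6. Calculate the mean log ratio and its 95% confidence interval, then transform back. Plot the individual donors next to a representative current trace.

If the interval rules out a reduction large enough to matter, report that acute ATP-triggered mucin release does not appreciably depend on ENaC current under these conditions. If it is wide, add donors at the same dose. Limit the conclusion to release into a submerged chamber, because ENaC's influence on mucus hydration at an air-liquid interface is a separate question.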